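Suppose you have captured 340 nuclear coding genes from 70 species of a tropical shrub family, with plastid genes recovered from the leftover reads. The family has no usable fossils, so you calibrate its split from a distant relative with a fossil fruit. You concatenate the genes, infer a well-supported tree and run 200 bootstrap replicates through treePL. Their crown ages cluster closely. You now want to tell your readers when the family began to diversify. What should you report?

You should report how far the age moves when you process the sequences differently. Your 200 replicates all inherited one assembly, one alignment and one filter, so they cannot tell you that.

The crown age is roughly the calibration age times the crown depth divided by the calibrated node's depth, with depths in substitutions per site. Anything that disproportionately affects distant outgroups or incomplete samples changes this ratio. The age can shift by tens of percent while the backbone stays the same.

So begin by aligning the same genes and samples in at least two defensible ways, one of them codon-aware. If you are revisiting a published date, reproduce that pipeline too. Filter each alignment at three thresholds, say 15%, 50% and 80% of genes per sample, adjusted to your recovery. Keep the taxa that define the crown and calibrated nodes.

You now have at least six datasets, and here comes the essential work. For every one, re-estimate branch lengths, cross-validate smoothing and date the bootstrap replicates, leaving the fossil calibration unchanged. Date the plastid genes separately, and be wary of any patchy, slowly evolving mitochondrial genes.

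Wherever intervals fail to overlap, compare the depth ratios and look at the outgroup alignments and long terminal branches. Change one step at a time, and repeat on shared taxa, because filtering also alters sampling. Then vary the calibration age and clock model on your preferred, youngest and oldest versions.

Finally, tabulate every age with its interval. Pick your preferred estimate by data quality, and lead with the spread across defensible analyses. Call it a sensitivity range, since it is not a 95% interval.

Evidence on the size and direction of these shifts is thin, so only your own runs can show how stable your shrubs' age is. Until they finish, say that it may change substantially.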